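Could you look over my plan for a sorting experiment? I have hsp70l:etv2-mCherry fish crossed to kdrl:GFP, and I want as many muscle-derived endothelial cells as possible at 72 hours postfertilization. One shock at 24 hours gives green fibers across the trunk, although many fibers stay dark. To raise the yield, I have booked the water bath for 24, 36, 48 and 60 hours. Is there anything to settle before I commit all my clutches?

Make one shock your default. The four you have booked are likely to leave essentially no ectopic GFP cells to sort. Etv2 normally peaks at specification and then declines, and repeatedly restoring it can eliminate even the reporter of its own target. Expect dim intersomitic vessels and cardiac edema as well. Run this pilot first.

1. Compare schedules, since this matters most. Split a clutch into one, two and four shocks, each 30 minutes at 38.5°C, beginning at 24 hours and spaced 12 hours apart. Image everyone at 72 hours. Heat siblings lacking the Etv2 transgene identically to reveal any effect of heat itself.

2. Seek extra yield through timing. Give separate groups a single shock at ages spanning 22 to 30 hours, roughly when fast muscle is competent. Your three later shocks would miss that window and could still do damage.

3. Follow mCherry and GFP. The factor should peak near 3 hours after heating and fade by about 8, as GFP emerges. Its transcript outlasts a 12-hour gap, so your schedule approximates constant exposure.

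4. Record native vessel brightness and embryo health beside each ectopic count. Even one pulse may kill sprouts. Where signal disappears, track cells, stain for apoptosis and image a day later to separate death from delay.

5. Verify conversion with a muscle lineage label and a perfusion tracer. You also need that label to exclude native endothelium from the sort. Only a small minority of green fibers will join working vessels, and they need VEGF signaling to survive and mature.

The evidence on repeated shocks is qualitative, covers ubiquitous expression at one spacing, and leaves the mechanism open, so let the pilot decide. If you can sustain induction, test that with and without withdrawal. Certainly do so if you move to cultured human cells, which can convert during several days of uninterrupted ETV2.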